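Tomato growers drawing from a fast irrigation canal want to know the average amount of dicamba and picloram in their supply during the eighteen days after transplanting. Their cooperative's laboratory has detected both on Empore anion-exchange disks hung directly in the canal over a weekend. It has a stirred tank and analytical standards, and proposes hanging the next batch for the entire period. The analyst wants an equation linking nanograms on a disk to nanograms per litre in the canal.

Suppose a disk clears Rs litres daily from water at concentration C, while releasing its accumulated mass M with rate constant k. Then dM/dt = RsC − kM. For a clean disk at steady concentration, M(t) = M∞(1 − exp(−kt)), with M∞ = RsC/k. While kt is small, M ≈ RsCt, so the average concentration is M/(Rs × t).

This reasoning first requires a disk that stays physically the same. In fast natural water, a bare one can start losing integrity in about a week. By day eighteen it may be difficult to process at all, and neither algebra nor cleanup corrects that. Bare exposure is therefore for screening over roughly one to four days. Evidence for the limit is narrow, and hanging spares in the canal will show how well it transfers.

The reasoning also requires release to remain small. Uptake has already slowed by half at t = ln(2)/k, which can be only six days even for a protected disk. Staying out well beyond that underestimates the crop's exposure. These two requirements set the procedure.

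1. Condition disks successively with acetone, methanol, water, 1 M sodium hydroxide and water. Keep them wet and shield them with 0.2 µm polyethersulfone membranes, soaked overnight in methanol and rinsed.
2. Confirm that M is measurable by eluting spiked, dried disks with 10 mL of 9:1 ethyl acetate/acetic acid, evaporating all acetic acid before methylation. Fairly strong acids like these may recover poorly.
3. Expose the assemblies to spiked canal water at a realistic flow, retrieving them at intervals. Hold C nearly steady by renewing before about 10% is cleared, and measure it before and after.
4. Fit k for each compound. Obtain Rs from the mass-versus-time slope up to ln(2)/k, divided by mean C. Admit later times only if that slope barely shifts.
5. Span the eighteen days with successive deployments inside that window. Inspect the disks, compare replicates and weight each concentration by its duration.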